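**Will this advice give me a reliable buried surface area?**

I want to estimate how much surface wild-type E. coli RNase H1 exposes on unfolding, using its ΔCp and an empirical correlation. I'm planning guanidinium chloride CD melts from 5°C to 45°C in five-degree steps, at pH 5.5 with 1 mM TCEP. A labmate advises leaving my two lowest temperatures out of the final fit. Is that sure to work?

Yes, it will keep a known distortion out of your fit. It doesn't guarantee an accurate ΔCp: people have used this cutoff, but its accuracy hasn't been measured against a fit of the whole range.

Under your conditions, the wild type's apparent ΔG goes level below 15°C when a normal curve would keep dropping. Leave those points in and you get less curvature, a lower ΔCp and therefore a smaller estimated area. The behavior depends on C63, and your TCEP won't abolish it. Variants without that cysteine behave normally, so don't borrow their fitting range.

Here is what to do.

1. Collect all nine temperatures on the wild type itself, with replicates at 5°C and 10°C. Get ΔG from a two-state fit of each melt.

2. Fit the seven values from 15°C upward to ΔG(T) = ΔHm(1 − T/Tm) + ΔCp[T − Tm − T ln(T/Tm)], where temperatures are in kelvin, Tm is the thermal midpoint and ΔHm is the enthalpy at Tm. Keep the points around the stability maximum, where flatness is expected.

3. Plot the cold replicates against that curve's prediction interval. This shows how far they deviate, without explaining why.

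4. Refit with all nine and note the change in ΔCp. You have given up two temperatures that would constrain curvature, so report the uncertainty of each fit too.

5. Convert both ΔCp values to areas, carrying through the fitting error and the scatter in your correlation.

If you really need the cold points, prepare matched denaturant series from folded and unfolded protein at 5°C. Keep the cysteines reduced, add a cysteine-free control, and read at one, three and seven days, since the plateau outlasts an overnight wait. Use the equilibrated values only if the series converge and the plateau vanishes.

Otherwise, follow your labmate's advice, and quote the warm-range area with the all-temperature figure next to it.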